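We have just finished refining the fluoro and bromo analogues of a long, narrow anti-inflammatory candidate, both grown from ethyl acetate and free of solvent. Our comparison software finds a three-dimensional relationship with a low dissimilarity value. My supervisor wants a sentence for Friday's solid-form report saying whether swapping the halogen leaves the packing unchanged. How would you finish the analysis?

First, display the 3-D construct in XPac and see whether any molecules are missing. It can consist of alternate molecules only, and your low value would then describe just that half.

Second, overlay the analogues in Mercury, permitting molecular differences. Choose 20 to 30 molecules, favouring 30 for your shape, and make sure they span more than a double layer. The preset 15 can match perfectly inside one despite different stacking.

Report unchanged packing only if the construct covers everything and the bigger overlay is complete. Failing that, specify what is shared and what changes.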